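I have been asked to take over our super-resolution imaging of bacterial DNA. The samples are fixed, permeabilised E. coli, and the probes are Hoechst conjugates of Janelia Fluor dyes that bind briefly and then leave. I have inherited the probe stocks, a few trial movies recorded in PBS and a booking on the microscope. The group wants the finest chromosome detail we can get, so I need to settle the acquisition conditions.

My instinct is to stay with PBS, since these probes blink by binding and a thiol might push them into dark states. But that only tells me what is sufficient for blinking. Precision depends on photons, roughly as 1/√N, and these conjugates emit more per frame in Tris with cysteamine (MEA), while their events last about as long. JF503-Hoechst benefits most, by the equivalent of roughly doubling its signal, so I will start with that probe.

I will make up 100 mM Tris, 100 mM MEA and 10 mM NaCl on the day, setting pH 8.0 once the MEA is in. I can skip the oxygen scavenger. Probe goes in at 400 pM, rising towards 800 pM while spots remain distinct.

To satisfy myself, I will film one field in both buffers with unchanged settings and three washes between them. I want higher photon counts and better nearest-neighbour precision in the unmerged data, without shorter events. I cannot credit MEA alone for any gain, because the recipes also differ in buffer species, pH and salt.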